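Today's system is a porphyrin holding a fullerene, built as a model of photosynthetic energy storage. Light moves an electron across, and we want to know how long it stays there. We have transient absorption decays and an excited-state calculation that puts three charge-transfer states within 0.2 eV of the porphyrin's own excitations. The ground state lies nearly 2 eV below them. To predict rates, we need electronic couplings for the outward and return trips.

You might treat the return trip as a two-state problem, since the ground state is so distant. But distance gives no protection. Mixing with neighboring excitations contaminates the off-diagonal charge difference, and the two-state formula multiplies that error by the gap. Recombination couplings can come out 30 to 100 times too large, even for fairly pure states. Square that for the rate. Separation couplings tend to shift threefold at most, either way.

So use multistate fragment charge difference, and put the ground state in it. With an optimally tuned range-separated functional, build the donor-minus-acceptor charge matrix over the ground state and all low-lying excited states, bright ones included. Diagonalize it. Eigenvalues near 0 define your neutral block, and those near ±2 define charge transfer. Transform the Hamiltonian into this basis, rediagonalize within each block, and read the couplings between blocks.

Results differ among laboratories, so those factors may not apply to our porphyrin. Check by adding higher states until recombination settles, then comparing with your two-state values and the measured decays.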